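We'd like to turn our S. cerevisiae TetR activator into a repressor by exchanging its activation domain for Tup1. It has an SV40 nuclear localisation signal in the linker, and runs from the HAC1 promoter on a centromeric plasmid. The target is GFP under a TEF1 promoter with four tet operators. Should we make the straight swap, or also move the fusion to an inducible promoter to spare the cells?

Many would worry that a bacterial protein won't reach the nucleus, but your linker takes care of that.

More interesting is the reuse of an activator's DNA-binding domain for silencing. If that domain also recognises chance sites in the genome, it may shut down essential genes. This probably explains why Zif268, with its nine-base site, is tolerated in an activator yet stalls colony growth when fused to Tup1.

That explanation requires a site short enough to recur by accident. Yours is TetR's 19-base operator, with far less than one chance match expected, and TetR–Tup1 at this expression level allows normal growth.

Make the straight swap and keep the HAC1 promoter. Plan to pick colonies after two or three days, and measure GFP against the same reporter without repressor.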